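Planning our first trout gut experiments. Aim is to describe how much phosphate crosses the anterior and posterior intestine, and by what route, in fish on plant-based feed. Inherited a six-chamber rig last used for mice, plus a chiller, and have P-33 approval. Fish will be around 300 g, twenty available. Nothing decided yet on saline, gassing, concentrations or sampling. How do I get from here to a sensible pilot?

Start with six fish, two to establish viability and four to measure bidirectional flux. Keep all twenty on the plant feed for at least two weeks, and sample consistently, say 24 hours after feeding.

Chill the rig to tank temperature, typically 12 to 15 °C. For freshwater trout, a reasonable saline is, in mM, 140 NaCl, 3 KCl, 1.5 calcium chloride, 1 magnesium sulfate, 5 bicarbonate and 1 phosphate, with 5 glucose serosally and 5 mannitol mucosally. Gas with 0.3% carbon dioxide in oxygen, aiming for pH 7.8. The carbogen used for mice would make this far too acidic.

Mount two adjacent pieces per region, one for each direction, and use the spare chambers to practise stripping the muscle. Equilibrate for an hour, clamp to 0 mV, and add P-33 at about 40 kBq/mL. Allow another hour, then sample every 20 minutes for two hours, replacing the volume. Look for stable resistance and linear accumulation, as tiny potentials are normal.

Net absorption under these conditions indicates active transport. Use eight more fish for a 0.1 to 10 mM series, watching for calcium phosphate precipitation at the top, and four for mucosal sodium replacement, keeping two spare. Saturable, sodium-dependent flux suggests a carrier, while linear flux that tracks conductance and matches in both directions suggests the paracellular route. Keep the reverse measurement in the series, since a saturated carrier may still supply much of the flux at a few millimolar. Where absorptive flux is larger, estimate passive permeability as reverse flux divided by concentration. The pyloric caeca are a major uptake site but mount poorly, so study those as sacs.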